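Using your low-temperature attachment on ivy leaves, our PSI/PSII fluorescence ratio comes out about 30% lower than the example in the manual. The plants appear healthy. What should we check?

Probably nothing is wrong. A 30% difference from an example spectrum is well within what species, growth light and detector response can produce. Shade-grown ivy need not match another leaf.

First check that you are comparing like with like: the same excitation wavelength, peak heights or areas, and spectral correction. Many detectors lose sensitivity towards 735 nm, so uncorrected spectra understate PSI.

Next consider the leaf. Chlorophyll reabsorbs the 685 and 695 nm PSII bands, so young or pale leaves and lower surfaces usually give lower ratios. Use mature leaves, upper surface towards the light, dark-adapted for 20 to 30 minutes. Take a fresh dark reading and keep the disc fully cold, since the PSI band weakens as it warms.

The quickest check is to run five or six discs that way. If the bands lie near 685, 695 and 735 nm and the ratio is reproducible, use it as your own baseline. If it drifts downwards during a run, check the nitrogen level. For comparisons between species, use a homogenate diluted to about 5 micrograms of chlorophyll per ml, which largely removes reabsorption.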